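A hasty reader would name the wrong antimicrobial. Delete a bacterium's gene for making the iron scavenger pyoverdine, and it may stop inhibiting its neighbours. Yet pyoverdine itself can be barely inhibitory: another activity disappears too, possibly through shared machinery. Whenever one intervention removes two things, the one we aimed at collects the credit.

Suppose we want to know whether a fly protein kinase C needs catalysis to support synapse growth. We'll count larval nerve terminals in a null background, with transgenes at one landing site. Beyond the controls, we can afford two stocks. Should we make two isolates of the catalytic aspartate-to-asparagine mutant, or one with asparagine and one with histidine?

Our substitution corresponds to that deletion, and catalysis to pyoverdine. The unnoticed casualty might be partner binding. Duplicate isolates would share that defect and agree in overstating the need for catalysis.

Take the two substitutions. In mammalian PKCα, the asparagine mutant D463N is properly primed, yet binds ATP over 1,000-fold more weakly than wild type and can lose behaviours that equally inactive D463H keeps. Labs don't all agree, and in flies this is only a suspicion, so check it. Measure both mutants' ATP affinities, match expression, and give most weight to whichever is regulated like wild type, which needn't be histidine. If either rescues, catalysis is dispensable under those conditions.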